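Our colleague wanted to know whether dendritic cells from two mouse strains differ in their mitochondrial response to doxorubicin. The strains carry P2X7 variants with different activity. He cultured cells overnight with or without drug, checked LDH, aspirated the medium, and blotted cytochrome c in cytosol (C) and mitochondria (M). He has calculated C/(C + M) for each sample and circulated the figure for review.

Cytochrome c that has left mitochondria can also leave the cell inside microvesicles, even while LDH leakage stays low. Exported protein vanishes from both the numerator and denominator of his ratio, which then understates release. In microglia exposed to amyloid β, this loading appears to depend on P2X7. Unequal export could similarly hide his strain difference or turn it around, although the evidence is slim and needs testing in dendritic cells.

He should first reprobe the mitochondrial lanes for a marker unaffected by doxorubicin and divide M by it to obtain m. Each strain's loss is then 100 × (1 − m_drug/m_untreated). The figure should show the difference between those losses, with a confidence interval from independent preparations.

He should also repeat the experiment and keep the medium, recovering cells at 800 × g and vesicles (V) at 10,000 × g. If total cytochrome c is conserved at equal cell equivalents, the drug-induced change in (C + V)/(M + C + V) should give the same ranking. If some is missing, he should test the remaining supernatant and claim only net depletion.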